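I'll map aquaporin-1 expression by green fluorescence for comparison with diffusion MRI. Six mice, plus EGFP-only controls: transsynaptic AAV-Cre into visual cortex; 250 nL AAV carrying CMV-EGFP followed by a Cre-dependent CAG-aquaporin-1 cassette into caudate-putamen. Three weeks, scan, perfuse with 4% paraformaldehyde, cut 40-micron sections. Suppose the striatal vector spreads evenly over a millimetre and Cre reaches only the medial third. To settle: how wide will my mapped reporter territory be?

Imagine that you finish with bright, evenly green sections and clean controls, yet the diffusion change occupies only part of the mapped territory. You might conclude that MRI misses much of the aquaporin-1. Working backwards, the scan and sectioning could both be sound, because the weak step is treating green fluorescence as evidence of aquaporin-1 expression.

In your construct, EGFP has its own CMV promoter and sits ahead of the Cre-dependent cassette. Any transduced cell can therefore turn green, whether or not Cre arrives. Aquaporin-1 is made from the separate CAG promoter only after recombination, so it requires both the striatal vector and Cre delivered from visual cortex. The EGFP-only mice cannot expose this difference: they will be green with no aquaporin-dependent diffusion change, just as you expect.

For the green map to be adequate, Cre would have to reach nearly the whole transduced area. You have supposed that it reaches a third, so the mismatch follows directly from the design. Even within that third, only some green cells will have received Cre. Fixation shrinkage and the choice of fluorescence threshold might shift the width by roughly ten percent or so, which is small against a threefold discrepancy.

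Your mapped green territory will be about 1 mm wide, while the actual aquaporin-1 territory will be only about 0.33 mm, on the medial side. Any reporter-driven diffusion change should centre on that strip, blurred by the voxel size. Use EGFP to show vector spread, and map the reporter by immunostaining the same sections for aquaporin-1 in a red or far-red channel, with the EGFP-only mice establishing endogenous background. For a future construct, put the fluorophore inside the Cre-dependent cassette, linked to aquaporin-1 by a 2A peptide.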